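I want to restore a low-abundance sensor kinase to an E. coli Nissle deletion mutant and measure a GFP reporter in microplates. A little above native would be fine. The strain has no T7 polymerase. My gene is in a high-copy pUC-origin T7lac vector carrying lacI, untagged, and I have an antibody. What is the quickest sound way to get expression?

**Best answer:** People often fret about purification tags spoiling function, but your protein has none.

I would question instead whether a construct lacking its normal starting machinery is really idle. Losing the main way to begin often leaves a minor one, which matters when little product is needed. Genes with their start codon edited out can still yield protein, probably from a later start, and get mistaken for complete knockouts.

Your minor way in would probably be host RNA polymerase, working on many plasmid copies. Dismissing it could cost you a week making an unnecessary construct.

In K-12 lacking T7 polymerase, a high-copy RSF-origin T7lac plasmid can produce more than native amounts, adjustable with IPTG. Your host and backbone differ, so this is only a reason to run a pilot. Transform what you have and test 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Collect cells at the same density and immunoblot equal total protein next to the parent strain. Take the dose nearest your target, and move to a host-recognized promoter if the protein is undetectable or ignores IPTG.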